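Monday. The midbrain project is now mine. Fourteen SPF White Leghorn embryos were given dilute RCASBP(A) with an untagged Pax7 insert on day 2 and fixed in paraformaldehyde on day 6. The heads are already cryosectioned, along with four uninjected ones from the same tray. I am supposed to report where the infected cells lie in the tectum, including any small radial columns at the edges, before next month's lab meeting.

Ordinarily I would stain with AMV-3C2 and trust the result if the four controls were blank, but that would not show that any column came from our virus. Endogenous proviruses commonly make Gag in SPF embryos, sometimes in columns only two or three cells long, and embryos from one tray differ. With a third of them affected, my chance of drawing four blanks is (2/3)^4, about one in five. Even more controls would only describe the flock.

Our vector has an A envelope and the inherited loci have E, so I will stain for that difference. I will order chicken anti-A serum and try dilutions around 1:5000 on known infected and uninjected sections, overnight at 4°C, with fluorescent anti-chicken IgY. Its track record is informal, so this pilot matters. One slide gets secondary alone. I will also search the four control heads for Gag patches, which should give no envelope signal.

If the serum disappoints, I will switch to an A-specific gp85 in situ probe. Only envelope-positive columns go into my report, and Pax7 expression gets a separate check.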